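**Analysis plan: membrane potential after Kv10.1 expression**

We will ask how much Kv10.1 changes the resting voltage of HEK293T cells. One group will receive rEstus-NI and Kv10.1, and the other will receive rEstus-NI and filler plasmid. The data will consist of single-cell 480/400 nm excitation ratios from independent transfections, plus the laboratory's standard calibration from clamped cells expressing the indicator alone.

The standard calibration will be applied to both groups. A sensor-only curve misreads voltage when these cells overexpress Kir2.1, which reduces the rEstus-NI response and shifts its midpoint positive. Our only added channel is Kv10.1, which leaves the curve unchanged, so neither a modified sensor nor an extra calibration is needed.

We will subtract background at each wavelength, calculate each cell's ratio and convert it to millivolts. We will then average within each transfection and report the difference between groups with its confidence interval, using unmodified rEstus-NI throughout.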